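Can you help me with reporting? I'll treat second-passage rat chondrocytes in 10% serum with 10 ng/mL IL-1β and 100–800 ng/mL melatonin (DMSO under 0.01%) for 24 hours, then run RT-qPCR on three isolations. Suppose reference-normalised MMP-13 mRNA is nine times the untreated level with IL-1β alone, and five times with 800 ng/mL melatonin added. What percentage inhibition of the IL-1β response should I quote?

Before doing the arithmetic, I want to consider what else each ingredient does to these cells. Could melatonin plus IL-1β be injuring them? The top dose of 800 ng/mL is about 3.4 µM, far below the high micromolar to millimolar range where I would start to worry about toxicity. IL-1β at 10 ng/mL stresses chondrocytes, but 24 hours in 10% serum is a routine exposure, and it is present on both sides of the comparison. Losing cells would also remove reference RNA along with MMP-13 RNA. To nearly halve their ratio, melatonin would have to kill the strongest responders selectively or almost double the reference transcript, and neither seems likely at this dose.

Then I think about the solvent. DMSO can scavenge radicals and alter inflammatory signalling, but below 0.01% it is very unlikely to remove half of a cytokine response. Serum binds some melatonin, while growth on plastic through two passages causes some dedifferentiation. Those conditions may affect potency and the size of the induction, but they are shared across the wells and do not undermine the comparison.

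That leaves the baseline. Untreated cells already sit at 1, so the response to IL-1β is 9 − 1 = 8 units, and with melatonin it is 5 − 1 = 4 units. The inhibition is therefore (9 − 5)/(9 − 1), or 50%. Dividing by 9 would give 44%, which is the reduction in total MMP-13 mRNA, including its basal expression.

I would quote 50% inhibition of the IL-1β-induced increase in MMP-13 mRNA at 800 ng/mL melatonin after 24 hours. I would calculate it from the linear fold changes for each isolation and report the ninefold and fivefold values alongside it.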